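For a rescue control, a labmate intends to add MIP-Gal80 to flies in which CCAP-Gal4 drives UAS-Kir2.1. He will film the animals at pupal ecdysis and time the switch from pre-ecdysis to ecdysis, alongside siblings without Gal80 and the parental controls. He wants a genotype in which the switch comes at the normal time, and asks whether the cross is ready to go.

The cross is sound. The choice of Gal80 line becomes a problem when CCAP-Gal80 is used against MIP-Gal4. In wandering third-instar larvae, that pairing leaves some EGFP in the CCAP neurons of abdominal neuromeres 1–4, and Burs-Gal80 or Pburs-Gal80 is the remedy. His arrangement is the reverse, with CCAP-Gal4 as the driver and MIP-Gal80 as the repressor. With Kir2.1, this combination restores normal timing of the switch, which is exactly what his control requires. He should keep MIP-Gal80 and film the animals as planned.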